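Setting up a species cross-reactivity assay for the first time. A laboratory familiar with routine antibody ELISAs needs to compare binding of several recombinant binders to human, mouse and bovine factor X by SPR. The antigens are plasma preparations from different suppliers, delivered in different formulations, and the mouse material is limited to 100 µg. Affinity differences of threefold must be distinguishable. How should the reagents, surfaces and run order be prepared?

Capture the binders and flow factor X over them, so all three species meet the same surface and bivalent binders give no avidity. The main risk is antigen concentration, because any error passes directly into KD.

Prepare the reagents as follows:

- Use 10 mM HEPES, 150 mM NaCl, 2 to 5 mM CaCl2 and 0.05% Tween 20, pH 7.4. Avoid EDTA and phosphate, since the Gla domain needs free calcium.
- Treat all three antigens with the covalent inhibitor Glu-Gly-Arg chloromethyl ketone (GGACK) at 125 µM for 30 minutes on ice. Plasma factor X can carry traces of active factor Xa, which can disturb SPR with some binding partners but not others, possibly by cleaving them. Your binders may be unaffected, but clean curves with one don't clear the stock for the rest. To check, compare treated and untreated human protein on each, freshly captured.
- Exchange each antigen into the buffer with a small spin desalting column to remove glycerol, benzamidine and free GGACK. Practice on bovine material, then measure A280 using each species' extinction coefficient.
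- Run 1 µg reduced and nonreduced. Two chains are normal after reduction. Gels can miss trace Xa, so confirm inactivation with a chromogenic substrate.

Use an anti-Fc or anti-tag surface, with a capture-only reference cell. Aim for an Rmax of 20 to 50 RU, and regenerate as the capture kit directs. If the binder leaches away, biotin capture is more stable.

Run the experiment in this order:

- Optimize with human and bovine protein at 25°C and 30 to 50 µL/min, starting with three minutes of association and ten of dissociation. Extend dissociation for tight binders.
- After three startup cycles, scout each pairing at 10 and 100 nM.
- Run five threefold concentrations bracketing the KD in single-cycle mode, with matching buffer cycles for double referencing.
- Collect three independent dilution series, rotating species order and repeating a human control at the start and end.

A series topping out at 100 nM consumes only about 2 to 3 µg, and one injection can cover several binders in different flow cells, so the mouse supply should suffice. Reserve a third for repeats and weak binders.

Compare log KD values with confidence intervals, aiming for replicates within 1.5-fold. Compare off-rates too, since they are independent of concentration. If every binder shows the same on-rate shift for one species, suspect that preparation's active concentration and check a second lot.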